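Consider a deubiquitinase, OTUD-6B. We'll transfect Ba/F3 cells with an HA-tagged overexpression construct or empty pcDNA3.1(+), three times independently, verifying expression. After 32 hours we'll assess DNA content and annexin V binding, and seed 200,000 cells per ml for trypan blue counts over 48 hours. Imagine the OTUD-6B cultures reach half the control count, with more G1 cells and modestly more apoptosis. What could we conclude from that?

A trypan blue count gives me the number of intact cells, so it reflects division minus death. Half the control count means one net doubling lost over 48 hours. Could transfection injury produce that? The empty-vector cells undergo the same procedure, and reseeding equal viable numbers removes the initial losses, so I doubt it. Untransfected cells would dilute a real effect rather than create one.

Could death alone explain it? Annexin V is a snapshot, so a modest excess could accumulate into an appreciable loss. However, raising the G1 fraction too would require preferential killing in S or G2/M. Slower passage through G1 with some additional death is the simpler reading.

If deubiquitination played no part, could I see the same thing? Yes, because an abundant protein can sequester partners or burden cells, and none of these readouts measures catalysis. That limits the mechanism I can claim while leaving the phenotype intact.

I would conclude that OTUD-6B overexpression restrains Ba/F3 expansion, most likely by delaying the G1-to-S transition, with a contribution from apoptosis. Attributing this to enzyme activity would take an equally expressed catalytic cysteine mutant, and claiming the same role for endogenous OTUD-6B would take depletion.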